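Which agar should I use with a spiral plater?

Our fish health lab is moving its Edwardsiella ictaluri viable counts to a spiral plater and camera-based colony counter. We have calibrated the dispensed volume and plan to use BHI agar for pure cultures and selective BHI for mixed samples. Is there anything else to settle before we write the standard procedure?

Specify bovine liver catalase at 100 U/mL in both media, adding it once the molten agar has cooled to 45–50 °C. A spiral count depends on thinly deposited cells forming distinct colonies. On standard BHI, E. ictaluri may instead grow in patches, which no camera setting can correct. Catalase restores the distinct colonies.

Qualify the selective medium against nonselective BHI with catalase, because an unsupplemented benchmark may also miss cells. The observation comes from spotting one strain, so run your own suspension through the plater onto agar with and without the enzyme first.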